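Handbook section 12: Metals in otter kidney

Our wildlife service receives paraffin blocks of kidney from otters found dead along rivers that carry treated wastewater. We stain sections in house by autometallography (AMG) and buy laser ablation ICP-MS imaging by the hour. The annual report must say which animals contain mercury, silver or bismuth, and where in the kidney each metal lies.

The usual economy is to map only stained kidneys. This can miss metal, because AMG, although more sensitive, develops only reactive inorganic deposits. Ablation measures every chemical form.

1. Stain and map adjacent sections from every animal, since neither technique can screen for the other. In the human locus ceruleus, expect metal in half or more of stain-negative cases, usually silver. That guide is thinly supported, and otters need their own estimate.
2. Include a known positive and a counterstain-only section to expose failed development and native pigment.
3. Score silver-107, mercury-201 and bismuth-209 maps blind, against blanks and surrounding tissue. Require signal to follow anatomy, because cut edges mislead.
4. Report all four outcomes. Divide ablation-only animals by all AMG-negative animals, with a binomial interval, to show how often negative stains mislead.
5. Where both are positive, treat another section with potassium cyanide under our cyanide safety rules, then restain, because maps only suggest what seeded the grains. Loss supports silver, while persistence points to mercury or bismuth.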